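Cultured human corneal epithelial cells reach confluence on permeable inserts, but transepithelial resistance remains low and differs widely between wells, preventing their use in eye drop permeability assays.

The likeliest problem is incomplete differentiation, since a tight barrier develops well after confluence. Seed about 100,000 cells/cm² on collagen-coated, 0.4 µm polyester inserts and grow them submerged for a week. Then airlift for one to three weeks, feeding from below daily or every other day. If you use low-calcium keratinocyte medium, raise calcium to about 1.2 mM at confluence so that junctions can assemble.

Small gaps would best explain the scatter, because even a pipette scratch or bare rim short-circuits an insert. Seed evenly, avoid aspirating near the membrane, and stain a few good and bad inserts for ZO-1 and nuclei. Bare patches indicate seeding or handling, whereas full coverage with broken junctional outlines indicates poor differentiation.

Before starting again, read one insert several times to check the measurement itself. Keep temperature, volumes and electrode position constant, and allow airlifted cultures 20 to 30 minutes in medium first. Subtract a coated blank and multiply by membrane area. Aim for at least 400 Ω·cm², confirmed by low fluorescein permeability.

If resistance stays low, suspect the cells. Primary cultures lose barrier capacity with passage, and lines vary considerably, so try a fresh, mycoplasma-negative stock of HCE-T. When results are needed soon, commercial EpiCorneal tissue or excised rabbit or porcine cornea will get you there faster.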